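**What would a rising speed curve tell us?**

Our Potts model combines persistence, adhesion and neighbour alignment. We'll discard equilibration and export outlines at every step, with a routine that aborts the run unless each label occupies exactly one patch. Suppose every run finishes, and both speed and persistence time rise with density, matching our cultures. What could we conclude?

**Top answer**

Start-up transients would be most people's objection, but you discard that period.

Driven objects that accelerate among obstacles do raise another question, which is whether the rules let them cheat. Persistent Potts cells can gain speed in crowds, apparently by breaking into pieces and passing through one another, and enforcing connectivity can reverse that trend.

That explanation requires broken cells, however. Your exporter would stop at the first one, so a complete set of finished runs means that yours stayed whole. There is no need for a constrained rerun.

You could conclude that your ingredients are sufficient to produce the trends, though not that real cells use them. Go on to remove alignment, adhesion and the other terms one at a time, to find which the speed-up needs.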